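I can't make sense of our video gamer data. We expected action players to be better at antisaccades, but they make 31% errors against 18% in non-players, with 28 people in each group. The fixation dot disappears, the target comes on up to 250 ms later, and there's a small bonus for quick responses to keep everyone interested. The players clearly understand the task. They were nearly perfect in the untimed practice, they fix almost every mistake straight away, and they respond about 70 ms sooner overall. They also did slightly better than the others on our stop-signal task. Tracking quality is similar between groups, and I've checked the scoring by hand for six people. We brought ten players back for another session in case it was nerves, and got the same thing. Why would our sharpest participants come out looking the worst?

Your players are most likely trading accuracy for speed, because the task pays them to. Removing fixation first lets them prepare to move early, and saccades launched about 100 ms after the target tend to be pulled toward it, before the rule takes hold. People responding 70 ms sooner will get caught more often. Their practice accuracy, quick corrections and stop-signal results all argue against poor inhibition.

Plot accuracy against time from target onset to first saccade for each group, using shared 20 to 40 ms bins. Keep responses under about 80 ms, since those guesses set the chance baseline. Expect a dip below chance, then recovery to a plateau. If the curves overlap, with players bunched at the fast end, speed explains the difference. A deeper dip or later recovery to 75% correct suggests stronger capture, while a lower plateau suggests rule lapses. Timing varies between tasks, and with less urgency reflex-like errors often come at 160 to 250 ms, so check where each group levels off before counting lapses. Split by gap length too.

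Check the bonus rule as well. If a fast error followed by a correction still pays, they've simply found the best strategy.

Then retest both groups with speed versus accuracy rewards, crossed with a variable gap versus fixation staying on. Use about 60 trials per condition for overall error rates, counterbalance the order and vary the fixation period. I'd expect the difference to shrink sharply when only correct first saccades pay and fixation stays on. Comparing capture itself takes many more trials and fast responses from both groups, so pilot gaps of 0 to 350 ms with a deadline 450 ms after fixation offset.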